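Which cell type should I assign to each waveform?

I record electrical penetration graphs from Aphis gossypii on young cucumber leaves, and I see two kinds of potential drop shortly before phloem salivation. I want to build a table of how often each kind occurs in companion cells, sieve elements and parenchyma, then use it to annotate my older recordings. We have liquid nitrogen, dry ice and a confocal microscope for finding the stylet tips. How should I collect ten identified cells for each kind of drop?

The usual approach is to pour liquid nitrogen straight onto the aphid, since that should freeze it fastest. Unfortunately, the stream tends to knock the insect off and pull out its stylets, which are your marker of the cell. Pour on the opposite face, so that the leaf shields the aphid.

1. Strap the leaf, still on the plant, to a rotatable holder with an access hole. Fix the gold wire to a contact on the holder so that everything turns together.
2. Let the aphid grip the upturned underside, then gently invert the leaf, leaving room to pour from above. If feeding has begun, confirm that the waveform continues.
3. If you have suitable equipment, hold the nitrogen under vacuum for several minutes until it freezes, and pour within about 15 seconds of releasing the vacuum. This should reduce insulating boiling. Otherwise, test ordinary nitrogen, which may suffice.
4. During the chosen drop, pour onto the upper surface while still recording.
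5. Cover the leaf immediately with powdered dry ice.
6. Sever it into 95% ethanol at −78.5 °C. Allow at least two days there and at least one at −20 °C, then warm it slowly in a foam box.
7. Search the underside in ethanol under a stereomicroscope with transmitted light. Keep leaves without aphids, because the body usually breaks off and leaves the stylets behind.
8. Dissect from the upper surface to the phloem, removing the xylem. Only then cut out about 50 mm² around the stylets for staining and confocal imaging.

Enter a cell in your table only if the waveform lasted until freezing and the tips are visible. Score unidentifiable cells as uncertain.

Only a third to a half of attempts will retain stylets, so plan at least 40 to 60 freezes for your twenty cells, plus extra for dissection losses. The benefit of shielding rests on experience with thin melon leaves and has not been measured, so run a pilot on cucumber.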